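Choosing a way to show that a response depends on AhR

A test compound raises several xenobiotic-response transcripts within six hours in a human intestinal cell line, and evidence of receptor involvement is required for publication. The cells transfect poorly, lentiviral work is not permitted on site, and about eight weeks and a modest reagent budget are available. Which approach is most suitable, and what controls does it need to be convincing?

The best fit is pharmacological blockade with two structurally distinct AhR antagonists, CH-223191 and GNF351, read out by qPCR. This is inexpensive, needs no transfection and should take about four weeks. Using both matters because CH-223191 blocks some ligand classes better than others.

Pretreat for one hour with CH-223191 at 1, 3 and 10 µM or GNF351 at 0.1, 0.3 and 1 µM. Keep the antagonist present and add the compound near its EC80 for six hours, since a saturating dose can overcome competition. Measure CYP1A1 alongside the transcripts of interest in at least three independent experiments.

Include matched vehicle, each antagonist alone, and a reference agonist such as 10 nM FICZ with and without antagonist. Culture medium can itself activate AhR, so antagonists may lower the baseline too; compare each co-treatment with its antagonist-only control. Check viability and use two stable reference genes. An unrelated inducible response should remain intact, excluding general transcriptional suppression. Concentration-dependent inhibition by both antagonists supports AhR dependence, although it does not establish direct binding.

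If an electroporator can be borrowed, add genetic evidence by delivering Cas9 ribonucleoprotein, which often works in cells that resist lipid transfection. Start in week one, using two independent AHR guides and a non-targeting control. Test edited pools to avoid slow cloning, and confirm loss of both AhR protein and the FICZ response. This becomes the priority if blockade is partial or the target journal expects genetic confirmation.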